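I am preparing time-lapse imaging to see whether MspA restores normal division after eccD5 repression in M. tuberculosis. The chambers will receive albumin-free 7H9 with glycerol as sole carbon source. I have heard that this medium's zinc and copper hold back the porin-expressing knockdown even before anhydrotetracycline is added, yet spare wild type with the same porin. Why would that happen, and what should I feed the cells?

The effect is established in that strain, but its cause is unsettled. Zinc alone or copper alone inhibits it at normal 7H9 levels, and iron does not. Its ESX-5 activity might already be too low for metal detoxification before repression. Alternatively, the porin together with abnormal eccD5 expression, or something else about the engineered strain, might stress the envelope.

You would do the same thing in either case, because metal inhibition in your movies could pass for incomplete rescue. Remove both metals, since zinc would probably sustain the delay if you removed just copper. Make the base without zinc sulfate, copper sulfate, ferric ammonium citrate, sodium citrate or albumin-dextrose, and supply 0.5% glycerol and 0.01% tyloxapol.

In cultures in this medium, the porin strain grows roughly like wild type with or without 100 ng/mL anhydrotetracycline, while repression still inhibits the empty-vector strain. Wild type is itself slower, so measure its division times afresh. Use this medium for both precultures and chambers, and image all three strains side by side.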